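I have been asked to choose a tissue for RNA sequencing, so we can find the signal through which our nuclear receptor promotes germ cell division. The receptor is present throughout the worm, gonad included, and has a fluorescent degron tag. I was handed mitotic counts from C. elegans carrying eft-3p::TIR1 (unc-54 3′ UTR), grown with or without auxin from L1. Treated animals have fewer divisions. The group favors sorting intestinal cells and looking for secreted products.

Before I pick a tissue, I need to know that there is a signal to find. The plan assumes that the germ cells kept their receptor. Yet this supposedly somatic driver can clear much of a target from the germ line under auxin. If that caused the drop in divisions, we would still get a list of intestinal genes, and could spend months chasing irrelevant ones. Untreated controls cannot settle this through mitotic counts.

I should not assume germline loss either. The evidence is from a single target with lengthy exposure, and other groups have had mixed results. I have to look in our strain.

So imaging comes first, for every driver, matching the dose, treatment length and age behind those counts. I will cross in an independent germline marker, focus midway through the gonad and average receptor signal across three distal patches. Worms with driver and marker but no tag will supply background, and tagged worms with no TIR1 will supply the reference. Then (test − background)/(reference − background) tells me what fraction survives. I also want that number without auxin, because eft-3p and sun-1p drivers can both lower protein unprompted.

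Next I will count divisions with sun-1p::TIR1. If they fall, the receptor has a job inside germ cells, and the gonad belongs in the sequencing plan. If they hold despite depletion at least as deep as with eft-3p, germline loss cannot be the whole explanation.

Alongside, I will test ges-1p for intestine and lim-7p for sheath, checking that each spares germline receptor and remembering that either might reach other somatic cells. Germline-restricted versus whole-animal RNAi will give me a check that does not rely on TIR1.

I will recommend the intestine if depleting there reduces divisions with germline receptor demonstrably intact. Today I can only tell the group that the receptor is needed somewhere.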